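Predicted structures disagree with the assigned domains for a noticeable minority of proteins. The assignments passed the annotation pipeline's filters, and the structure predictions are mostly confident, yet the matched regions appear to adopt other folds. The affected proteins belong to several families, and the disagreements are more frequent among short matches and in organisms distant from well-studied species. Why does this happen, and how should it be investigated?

Most are probably false sequence matches. Short alignments carry little information, so an amphipathic helix, repeat or biased segment can pass the filters, and thresholds tuned on well-studied species may transfer poorly. Next likeliest are partial matches or wrong boundaries, including faulty gene models, which make you compare the wrong piece of structure. Some will be prediction errors, since distant proteins often have shallow alignments. Real fold changes should be rare.

Take about fifty conflicts and fifty agreeing controls of similar length and taxonomy. Check domain scores, composition and profile coverage, then pLDDT, predicted aligned error and alignment depth for the matched region itself, because overall confidence can hide a poor segment. Search the whole surrounding structural domain against experimental structures with Foldseek, and its sequence with HHpred.

If both support another family, reject the assignment. If extending the boundaries restores the expected fold, correct them, and check truncated proteins against genomic or transcript evidence. If the sequence match is strong and complete but the structure is poorly supported, predict it again with a deeper alignment and a second method.

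Use the results to set length-aware thresholds and broaden the profile seeds, testing on held-out lineages. Leave persistent conflicts flagged, and consider experiments only where several homologs show the same well-supported disagreement.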